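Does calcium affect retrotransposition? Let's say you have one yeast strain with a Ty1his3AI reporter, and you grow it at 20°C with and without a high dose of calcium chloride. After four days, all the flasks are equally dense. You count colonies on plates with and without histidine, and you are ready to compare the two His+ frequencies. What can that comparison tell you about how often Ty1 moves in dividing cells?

It tells you less than you would hope. You are treating His+ frequency like an odometer, but this reading can go down. Early stationary cultures can show apparent rates around a sixth of those in mid-exponential growth. And saturating both sets doesn't make things fair, because calcium can strongly lower the frequency in growing cultures without that effect showing in stationary ones.

Here is what you do instead. Get a growth curve in each medium. Inoculate independent flasks from a 30°C starter at 5,000 cells per milliliter, move them to 20°C, and catch each at the same clearly exponential density, perhaps ten million. Take log base two of final over initial viable density to confirm that the doublings match. Plate right then, and divide His+ counts by viable counts, allowing for dilution. Don't add a recovery culture, since His+ cells lose ground with further doublings even at 30°C.

Why do they lose ground? Ty1 activity probably carries a fitness cost, but that is unproven. Repeat at a second harvest density to see whether your calcium effect holds.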